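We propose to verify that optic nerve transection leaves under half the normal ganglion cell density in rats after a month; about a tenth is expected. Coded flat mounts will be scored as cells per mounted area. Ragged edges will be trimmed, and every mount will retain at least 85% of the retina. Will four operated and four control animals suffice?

Review: Observer bias is the usual objection, but coding answers it. More interesting is the removal of material before counting, which misleads when the lost part is atypical, as when rinsing roots strips away the best colonizers' bacterial clumps. Trimming sparse retinal periphery likewise inflates density and can hide modest cell loss.

That may happen here, but it would have to carry the result across your threshold. Even removing a completely empty 15% raises density only by 1/0.85, or about 18%. A true tenth would read as 12% at worst, nowhere near half.

Trimming therefore cannot change this verdict, and four per group is reasonable for so large an effect. Proceed with whole-mount density, using one value per rat.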